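**Interpreting a weak signal**

Capsid staining is intended to show how much of HIV-1's protein shell remains after it enters a nucleus. A host protein surrounds the shell there, however, and keeps antibodies away, imitating shell loss. A drug that dislodges this covering restores the signal, although T cells additionally require methanol treatment.

A binding assay on a sensor chip can similarly reject a real protein partner. If the purified protein forms two-subunit assemblies, the bait may bind only after they are split, probably because its site lies at the join.

Both measurements fall when a target's surroundings change, with no change in its quantity.

**Worked case**

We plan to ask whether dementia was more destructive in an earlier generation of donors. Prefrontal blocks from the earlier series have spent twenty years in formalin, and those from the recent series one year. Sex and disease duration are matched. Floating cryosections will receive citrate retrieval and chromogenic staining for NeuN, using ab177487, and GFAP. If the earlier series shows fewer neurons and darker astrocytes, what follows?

The two series differ in how long their proteins have been chemically altered, and a probe undercounts wherever alteration shuts it out. NeuN is the counterpart of the viral shell, and accumulated crosslinks may be its covering, though this is not established. The earlier donors would falsely appear to have lost more neurons.

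Concealment does not predict darker astrocytes. It is a separate, tentative observation that GFAP can increase with fixation while NeuN, Iba1 and Nissl decrease. Storage alone could thus imitate degeneration with gliosis.

No dependable way of stripping the covering is established here, so antibody choice matters. Rabbit monoclonal ab177487 works at one year but can lose nearly all staining by five, while mouse monoclonal Abcam ab104224 can remain usable at twenty. Published findings conflict, particularly for GFAP, so test each stain on unaffected cortex of both storage ages. Start ab104224 at 1:5,000 for 18 hours at room temperature. Since generation and fixation time coincide completely, a covariate cannot separate them. Compare each series with controls fixed equally long.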